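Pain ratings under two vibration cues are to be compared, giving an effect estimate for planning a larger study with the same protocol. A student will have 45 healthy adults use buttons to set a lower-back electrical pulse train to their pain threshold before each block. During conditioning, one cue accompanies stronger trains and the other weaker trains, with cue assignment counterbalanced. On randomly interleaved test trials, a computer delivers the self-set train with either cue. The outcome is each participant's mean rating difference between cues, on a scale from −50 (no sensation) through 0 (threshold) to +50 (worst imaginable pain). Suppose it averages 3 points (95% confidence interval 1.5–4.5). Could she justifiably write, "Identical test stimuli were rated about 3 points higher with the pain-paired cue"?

Let's see what that sentence commits her to. The stimuli have to match between cues, the difference has to follow the pairing, and the number has to mean what she says.

"Identical" gives me pause, because participants reset their threshold before each block, so the current can vary between people and over time. But within a block, the computer delivers the same self-set train with either cue, and the trials are randomly interleaved. Recalibration, habituation and drifting electrode contact therefore shouldn't systematically favor one cue. The stronger and weaker trains belong to conditioning, while her comparison uses the test trials.

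Could one vibration simply mask the electrical sensation more than the other? It could, but counterbalancing puts each vibration in both roles, so that cancels in the group mean. With 45 people the split will be off by at least one, which is negligible.

Then there's the scale. Zero is pain threshold, so some ratings will describe nonpainful sensations, and three points needn't mean the same thing on both sides of zero. That would matter if she claimed a particular increase in painfulness, but she says "rated higher." The same wording holds if participants guess the purpose and shift their answers, since she isn't claiming to separate perception from reporting. Nor does she say whether one cue raised ratings or the other lowered them, which would take a neutral comparison.

Finally, each participant contributes one difference, so repeated trials aren't inflating the precision. The interval supports a small positive effect, and because the larger study uses the same protocol, this is the relevant quantity for planning it.

So yes, she can run it as planned and, given that result, write the sentence as it stands, with its 95% confidence interval of 1.5 to 4.5 points.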